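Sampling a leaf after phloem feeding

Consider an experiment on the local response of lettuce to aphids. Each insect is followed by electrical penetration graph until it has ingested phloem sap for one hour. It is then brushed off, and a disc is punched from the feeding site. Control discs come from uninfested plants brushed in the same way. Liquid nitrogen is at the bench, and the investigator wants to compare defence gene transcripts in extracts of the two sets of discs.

Freeze each disc immediately and directly in the nitrogen, then store it at −80 °C until extraction. The direction of freezing matters when stylets must stay embedded for microscopy, because a stream striking a feeding aphid tends to pull them out. That calls for pouring on the far face with the insect hanging below, and succeeds only once in two or three tries. Here the aphid has already been removed, and the tissue will be ground up. Nothing needs shielding, so concentrate on keeping the delay before freezing short and equal for all discs.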